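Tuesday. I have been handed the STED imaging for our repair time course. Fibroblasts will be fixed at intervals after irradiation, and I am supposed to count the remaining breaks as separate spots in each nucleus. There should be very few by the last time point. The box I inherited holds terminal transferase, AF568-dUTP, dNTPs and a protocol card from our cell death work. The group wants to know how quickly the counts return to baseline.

STED cannot resolve an end that carries no dye, and I could mistake missing spots for completed repair. The transferase probably adds natural nucleotides far faster than AF568-dUTP, so an hour in a dNTP-heavy apoptosis mix risks completely unlabelled tails. I'll give the dye the advantage, at 50 µM to 10 µM total dNTPs, and allow 12 hours at 37 °C, humidified and dark. Support for those numbers is only qualitative, so I'll first vary time and dNTPs on equally irradiated coverslips, looking for a count plateau with little no-enzyme background.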